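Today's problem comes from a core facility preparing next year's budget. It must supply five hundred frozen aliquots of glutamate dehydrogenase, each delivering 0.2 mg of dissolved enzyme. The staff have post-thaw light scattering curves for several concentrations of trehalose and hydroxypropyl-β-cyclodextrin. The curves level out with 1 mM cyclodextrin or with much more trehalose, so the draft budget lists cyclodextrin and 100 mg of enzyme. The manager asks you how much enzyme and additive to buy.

Both purchases depend on the fraction of enzyme that comes back soluble, and nobody has measured it. The draft takes a level curve to mean complete recovery. But freezing does its harm before the recording, and big particles swamp the signal. An additive that just halts their growth can level the curve while leaving almost nothing dissolved. Small doses do benefit some proteins, so we cannot assume failure either.

First, freeze a pilot series at the facility's actual enzyme concentration, buffer and temperature. Include no additive, then go from well under 1 mM to tens or hundreds of millimolar, far beyond where the curves flatten.

Second, and this step determines the budget, thaw and centrifuge. Call the remaining protein absorbance A, and that of never-frozen enzyme A₀. The precipitated fraction is f = 1 − A/A₀. Keep the spin consistent, because a benchtop centrifuge may remove less than an ultracentrifuge. Find where f reaches zero for each additive. That can take tens of times the curve-flattening dose, and the additives may swap places.

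Third, use the kinetics to screen for growth. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with v₀ the additive-free rate, L the dose and h the steepness. L₅₀ merely halves the rate, so never base an order on it.

Fourth, examine radii from the first time point. An unchanging population near a micron reveals aggregates already made. Number-weighted plots favour small particles and can look reassuring despite heavy precipitation.

Fifth, examine what survived. Sedimentation velocity distinguishes native oligomers from small associates, while calorimetry or circular dichroism checks folding, which concentrated cyclodextrin can itself disturb. Users who need active enzyme will also need an activity assay.

Now do the accounts. The enzyme required is 100 mg divided by (1 − f), so losing half doubles the order. The additive required is its chosen molar concentration times the total volume times its molar mass. Compare prices using those quantities.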